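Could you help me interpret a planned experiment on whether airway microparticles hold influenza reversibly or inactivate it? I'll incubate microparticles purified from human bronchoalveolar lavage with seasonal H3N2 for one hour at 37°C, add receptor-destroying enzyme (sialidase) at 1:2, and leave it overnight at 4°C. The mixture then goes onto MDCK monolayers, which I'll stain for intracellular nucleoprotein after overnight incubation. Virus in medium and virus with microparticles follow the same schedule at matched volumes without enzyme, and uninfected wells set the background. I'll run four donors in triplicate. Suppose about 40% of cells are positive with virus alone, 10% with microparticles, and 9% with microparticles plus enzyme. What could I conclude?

Let's follow a virion and suppose that it is held reversibly. During the first hour, its haemagglutinin binds sialic acids on a microparticle. We then add sialidase and chill the tube. The enzyme works slowly at 4°C, so release might be incomplete, although with so much enzyme and a whole night we would expect at least some virions to come free.

Next we pour the mixture onto MDCK cells, and nothing has removed or stopped the enzyme. It makes up a third to a half of the mixture and is now warming to its working temperature. Our freed virion needs sialic acid on a cell, but the cell is being stripped of it by the same enzyme. Even a virion that attaches may lose its hold before it is taken up. It can be fully infectious and still produce no nucleoprotein.

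Could that effect be large enough? To hide complete recovery, it would need to reduce infection from 40% to 9%, roughly an 80% block. That is well within what sialidase treatment of cells can do. Some virions will enter before stripping is complete, so residual infection is unsurprising, and washing after adsorption would come too late. Neither comparison group contains enzyme, so neither would reveal this effect.

We can conclude that the microparticles reduce the proportion of infected cells by about 75%, but 9% versus 10% cannot distinguish inactivation from reversible binding. We need a virus plus enzyme control without microparticles, on the same schedule, and it will probably fall well below 40% too. We should then separate the enzyme from the virus before inoculation, processing all groups alike, and confirm that this control recovers. After that, restored infection would support reversible binding. Continued inhibition, with microparticle desialylation confirmed, would point to inactivation or to binding that doesn't depend on sialic acid.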